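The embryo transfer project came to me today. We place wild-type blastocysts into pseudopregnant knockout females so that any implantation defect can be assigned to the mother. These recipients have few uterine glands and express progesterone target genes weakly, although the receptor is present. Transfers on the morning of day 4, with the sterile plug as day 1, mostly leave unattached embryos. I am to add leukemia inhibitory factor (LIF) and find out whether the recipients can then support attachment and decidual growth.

Injecting at transfer would be convenient, but healthy embryos cannot make an unprimed uterus respond to LIF. Sluggish progesterone signaling may postpone receptivity, and I could mistake an early dose for an irreparable defect.

So I need the recipients' own timetable. I will measure Ihh, Hdc, Fst and Ltf in pseudopregnant knockouts on days 4 and 5, looking for when the three progesterone targets rise and Ltf drops to day 4 control levels. If that happens on day 5, I will keep the transfer on day 4, give 50 µg LIF intraperitoneally at 09:00 on day 5, and read blue dye and COX2 on day 6. Vehicle recipients must be collected alongside them, since some embryos may attach unaided.

Decidua must be compared at equal times after attachment. If they remain poor, I will test longer priming through diapause in both genotypes. That means ovariectomy on the morning of day 4, 2 mg subcutaneous progesterone daily from day 5, and 25 ng subcutaneous estradiol plus LIF on day 9, with collections on days 10, 11 and 13.

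This schedule rests on a single mutant line, so my profiling decides the day.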